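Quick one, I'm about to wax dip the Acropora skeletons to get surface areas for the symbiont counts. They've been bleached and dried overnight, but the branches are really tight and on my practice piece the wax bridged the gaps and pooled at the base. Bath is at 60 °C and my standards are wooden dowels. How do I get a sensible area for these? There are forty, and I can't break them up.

Your wax is probably too cool. Paraffin at 60 °C is barely above its melting point, so it sets between the branches before it can drain. Try 70 °C with warmed skeletons, and settle the method on your practice piece before dipping the forty.

1. Warm the skeletons and dowels to about 40 to 50 °C, and check that the skeletons have reached constant weight, since tight branches can stay damp overnight.
2. Stir the bath and check it with a thermometer. Hold each piece by a wire at the base, dip for two seconds, and withdraw it steadily.
3. Immediately shake and rotate it for about ten seconds, using the same number of flicks each time. Drain with the tips downward so that wax runs out of the forks, and blot the hanging drops.
4. Cool for 15 minutes and weigh. This first coat seals the pores, which matters because skeleton and wood absorb wax differently.
5. Dip again from room temperature, shake, cool and reweigh. Use only the mass of this second coat.
6. Treat six to eight dowels spanning your expected areas identically, and regress second-coat mass on area, aiming for an R² above 0.95. Subtract any coral surface that had no tissue, such as cut bases.

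If the practice piece still bridges, try 75 °C, and recalibrate at whichever temperature you choose. You can clear it between attempts by draining it on paper towel in an oven at about 80 °C, although its pores will stay sealed. If only the second coat bridges, use a single dip on presealed standards and skeletons, or measure geometrically.

For pieces that never drain cleanly, measure branch lengths and diameters with calipers and sum them as cylinders, or use CT if you can get it, since photogrammetry misses hidden inner surfaces. Measure several cleanly waxed pieces the same way to get a conversion, and photograph everything with a scale before you start.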